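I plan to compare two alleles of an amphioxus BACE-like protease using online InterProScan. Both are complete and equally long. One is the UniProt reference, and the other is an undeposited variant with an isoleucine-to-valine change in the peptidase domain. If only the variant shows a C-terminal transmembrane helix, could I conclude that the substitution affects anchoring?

Your queries also differ in whether a database already contains them. When a server reuses old answers for exact matches, the smallest edit can switch it to a new calculation, which may include analyses that the old answer lacked.

Your reference could be looked up, while the variant must be computed. Their C termini are identical, so the apparent gain would point to the software, with the reference wrongly appearing soluble.

Around 2013, online InterProScan could behave in exactly this way, omitting helices for UniProt sequences and reporting them after one substitution. The cause was probably stored matches that excluded TMHMM, reportedly over licensing.

Treat the reference as undetermined, and submit both unedited alleles directly to TMHMM. They should give essentially the same prediction. If both have the helix beyond the catalytic domain, report both as predicted to be anchored.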